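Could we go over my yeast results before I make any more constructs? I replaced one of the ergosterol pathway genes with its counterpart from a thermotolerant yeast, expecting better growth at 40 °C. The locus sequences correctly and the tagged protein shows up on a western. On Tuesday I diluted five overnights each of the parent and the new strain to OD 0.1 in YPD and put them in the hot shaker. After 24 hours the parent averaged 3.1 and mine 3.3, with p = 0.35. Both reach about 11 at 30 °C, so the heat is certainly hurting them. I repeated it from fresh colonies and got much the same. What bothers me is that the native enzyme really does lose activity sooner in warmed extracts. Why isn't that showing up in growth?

You may be measuring too early. A benefit can stay hidden for the first day or two at 40 °C, possibly because both strains still rely on enzymes and sterols made at 30 °C. Alternatively, this enzyme isn't what limits growth: heat tolerance depends on many genes, and an enzyme that fails in extracts may be protected or in excess inside cells. Or your endpoint hides a rate difference, or the replacement works poorly when hot, since a western doesn't show activity.

Before building anything, I'd do four things:

- First, passage five lineages per strain at 40 °C, recording OD and resetting to 0.1 in fresh YPD every 24 hours. The delay is uncertain, so plan seven passages, more if densities still drift. Compare lineage means over the last three by Welch's t-test.
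- Run growth curves on passaged cells at 39, 40 and 41 °C. For small advantages, compete the strains over several transfers.
- Compare sterols by GC-MS at 30 and 40 °C. Substrate accumulating only in the hot parent means your swap fixed a real defect, while accumulation in both suggests it didn't.
- Test your replacement in the warmed extract assay.

If growth still matches after passaging and the parent shows no block, drop this gene and consider evolving tolerance instead.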